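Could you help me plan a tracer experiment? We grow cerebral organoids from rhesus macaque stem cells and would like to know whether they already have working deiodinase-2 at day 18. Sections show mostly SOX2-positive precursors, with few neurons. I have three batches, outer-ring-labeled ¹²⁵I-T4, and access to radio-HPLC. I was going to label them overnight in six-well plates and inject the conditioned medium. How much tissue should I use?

Allow 50–100 µg protein per reaction, but supply it as a sonicate. Precursor-rich organoids can have working enzyme while releasing no detectable T3, perhaps through retention or breakdown. I cannot say that macaque tissue behaves this way, so run medium from sister wells if you want to check.

1. Clean the tracer on LH-20 that day.
2. Sonicate washed organoids on ice in 0.1 M phosphate, 1 mM EDTA, and 0.25 M sucrose. Set aside a protein sample before adding dithiothreitol to 20 mM.
3. Prepare 200 µL reactions with 100,000 cpm tracer and 1–2 nM T4. Add 10 nM unlabeled T3 so that deiodinase-3 spares your product.
4. Incubate these and tissue-free blanks at 37°C for 1–3 hours, piloting for linearity and under 20% substrate use.
5. Extract each complete reaction with two volumes of cold methanol, spin, dilute with 20 mM ammonium acetate, and inject.

Enzyme capacity is twice the net T3 fraction times pmol T4, per mg protein per hour. Expect suppression by 100 nM T4 but little by 1 mM propylthiouracil.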